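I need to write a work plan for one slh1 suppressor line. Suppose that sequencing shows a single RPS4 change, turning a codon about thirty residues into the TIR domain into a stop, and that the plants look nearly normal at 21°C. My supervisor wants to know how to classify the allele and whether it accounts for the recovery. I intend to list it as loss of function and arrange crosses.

Do I need tobacco constructs first? They matter for TIR missense changes, where the protein is made and its activity is in question. A38V and L101F, for example, still support death in full-length RPS4 with RRS1, but abolish the death triggered by the isolated domain. With a substitution like that, I would test residues 1–250 as well as the pair before calling it a passenger.

This allele is a stop about thirty residues into the domain. Translation ends before a complete TIR domain exists, let alone the rest of the receptor. A fragment construct and a full-length construct would encode the same short peptide, so there is no difference between formats to look for. The ordinary loss-of-function reading is right, and I can spend my time on whether the allele accounts for the phenotype.

1. I will confirm the stop by resequencing the plants chosen as parents, and check that they are homozygous and still carry slh1.
2. I will enter the allele as an early nonsense mutation with loss of RPS4 function.
3. I will cross the line to the rrs1-1 knockout, which supplies a working copy of RPS4.
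4. I will also cross it to the rrs1-1 rps4-21 double knockout, which supplies none.
5. I will grow both F1 families at 21°C, beside unsuppressed slh1 and wild-type plants, then compare growth and measure PR1 expression.
6. If the first family is stunted with high PR1 and the second stays suppressed, I will report that the RPS4 mutation is responsible for the recovery. If both stay suppressed, I will look for an additional change, starting with RRS1.

The plan needs no fragment cloning. I will record the allele as loss of function and sow the parents for both crosses this week.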